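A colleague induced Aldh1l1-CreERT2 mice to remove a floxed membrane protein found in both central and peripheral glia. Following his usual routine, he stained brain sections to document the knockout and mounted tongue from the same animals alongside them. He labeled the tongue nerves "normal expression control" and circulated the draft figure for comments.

That label is unsafe, because this astrocyte driver can also reduce a floxed protein in tongue nerves, where S100-positive Schwann cells express Aldh1l1. He should expect lower staining there and take his control from tamoxifen-treated Cre-negative littermates. The evidence is too narrow to predict how much lower, so he needs to check his own tissue. He should co-stain Aldh1l1 with S100, outline nerves using an independent marker, and compare background-subtracted glial signal between genotypes with one mean per mouse. Visible staining alone does not show that the nerves escaped deletion.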